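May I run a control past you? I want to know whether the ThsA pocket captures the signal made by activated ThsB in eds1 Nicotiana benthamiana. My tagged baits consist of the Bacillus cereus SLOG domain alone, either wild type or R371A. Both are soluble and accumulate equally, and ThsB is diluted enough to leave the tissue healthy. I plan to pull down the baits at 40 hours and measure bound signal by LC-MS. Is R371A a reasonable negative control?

Compare the wild-type and R371A pull-downs side by side, just as you propose. Pocket mutations become troublesome in full-length ThsA, where they can activate the attached NADase, drain NAD+ and kill the leaf. Your baits have no NADase domain to activate, so the usual binding control is appropriate.

Coexpress each bait with active ThsB on opposite halves of the same leaves, keeping total Agrobacterium density equal and using several plants. Include a tag-only sample to measure carryover, and wild-type bait with catalytically dead ThsB to show where the ligand comes from. Harvest at 40 hours, keep the washes brief, cold and identical, and save some beads for a blot. Release the bound metabolites, add an internal standard, and divide the standardized LC-MS peak area by the amount of bait recovered.

Enrichment with wild type that falls toward background with R371A and with dead ThsB supports capture of the ThsB product by that pocket. If R371A retains some ligand, report reduced binding.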